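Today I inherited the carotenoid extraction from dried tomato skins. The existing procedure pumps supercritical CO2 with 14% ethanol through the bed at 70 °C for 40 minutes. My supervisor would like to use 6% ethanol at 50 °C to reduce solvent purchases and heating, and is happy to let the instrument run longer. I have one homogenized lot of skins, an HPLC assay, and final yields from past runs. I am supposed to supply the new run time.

I could treat the old yield as a fixed target and solve for time, but that assumes the new fluid can reach it. Weaker conditions sometimes level off far lower. At other times they keep extracting after the stronger ones finish and nearly close the gap. The literature is mixed, so I need the proposed condition's own curve on these skins.

1. I will calibrate the assay down to dilute samples, since a nonlinear response could distort late fractions. Then I will collect timed fractions under both conditions for at least 80 minutes.

2. I will plot cumulative yield per gram against F = flow × time / plant mass. Scaling each curve to its own endpoint would conceal the difference I am looking for. Using F also reminds me that a large bed given little solvent per gram may simply be unfinished.

3. I will fit Y = A × (1 − exp(−kF)), with a separate plateau A and rate constant k for each condition. This is the choice that matters most. They get a common A only if the curves converge.

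4. I will multiply the new-to-old yield ratio at 40 minutes by the new condition's gain from extra time. If its curve has already flattened, doubling gives a factor of roughly 1.1, so half the old yield would become only about 55%. If it is still rising, I must measure the gain, which could be much larger.

5. I will vary ethanol and temperature together, adding pressure in a Box-Behnken design with replicated center points. Heating can help at high ethanol and hurt at low ethanol, so separate adjustments could mislead me.

6. I will select conditions with a high plateau and stop where their curve flattens.

If a plateau looks low, I will re-extract that residue under the old conditions. Fresh carotenoid would show that the skins were not exhausted.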